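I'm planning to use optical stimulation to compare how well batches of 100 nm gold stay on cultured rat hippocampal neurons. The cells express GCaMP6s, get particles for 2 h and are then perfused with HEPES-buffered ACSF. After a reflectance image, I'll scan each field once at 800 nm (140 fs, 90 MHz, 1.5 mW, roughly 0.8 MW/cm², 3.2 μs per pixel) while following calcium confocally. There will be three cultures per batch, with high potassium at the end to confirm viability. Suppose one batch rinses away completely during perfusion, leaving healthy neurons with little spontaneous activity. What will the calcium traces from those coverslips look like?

With the gold gone, any evoked signal would have to come from the laser acting on the neurons themselves. Femtosecond light can raise calcium or perforate membranes, but that generally takes tens of milliwatts or a beam held on one spot for milliseconds or longer. Your 1.5 mW at 90 MHz is only about 17 pJ per pulse, delivered for 3.2 μs per pixel in a single pass. That is gentler than routine two-photon calcium imaging. Water absorbs so weakly at 800 nm that heating should be far below a degree, and without particles there is nothing to concentrate the energy, so direct stimulation is not a realistic concern.

The traces should therefore stay essentially flat through and after the scan, with ordinary noise, perhaps slight bleaching from the confocal imaging, and an occasional spontaneous transient unrelated to scan timing. High potassium will then produce a large, widespread rise in GCaMP6s fluorescence. Expect the same in all three cultures, along with reflectance images lacking bright particle spots.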